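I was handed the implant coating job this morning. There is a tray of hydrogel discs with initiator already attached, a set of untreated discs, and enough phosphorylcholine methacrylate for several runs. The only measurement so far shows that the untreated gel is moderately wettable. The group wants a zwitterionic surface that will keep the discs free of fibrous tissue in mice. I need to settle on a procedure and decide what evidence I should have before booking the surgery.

A contact angle reports wetting, and wetting cannot reliably predict fibrosis. If I let the brush grow to micrometres, water might spread completely while the surface becomes rough and attracts far more scar than untreated gel. A brush of a few nanometres can prevent encapsulation and hardly move the angle. Chain length is therefore my main decision.

1. I will set it with sacrificial initiator in solution. The degree of polymerization is about conversion × [monomer]/[free initiator], and I want roughly ten.

2. I will immerse the discs in water with 500 mM monomer, 50 mM 2-hydroxyethyl 2-bromoisobutyrate, 10 mM NaBr, and CuBr₂/tris(2-pyridylmethyl)amine at 1:4. The recipe's 50 mM catalyst is unusually high, so I should pilot lower loadings and assay leftover copper.

3. I will sparge with argon for at least 30 minutes, illuminate at 365 nm for 20 hours, and wash thoroughly.

4. I can get conversion, and hence chain length, from the fall in vinyl NMR signal against an internal standard. Surface phosphorus will tell me whether grafting happened. I should see no distinct layer in electron microscope cross-sections. If a drop spreads flat, I will suspect overgrowth.

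5. I will run optical profilometry on coated and untreated discs with the same settings. I am aiming for about 1.5 µm RMS and nothing above the untreated value. A severalfold rise means a new batch with more free initiator, so surgery waits for this check.

6. In the mice, I will compare capsule frequency, thickness, and collagen per area with untreated controls.

I need that last step because the evidence extends to only one strain, site, and duration. Roughness is the probable cause but has not been separated from thickness. Intermediate and crosslinked coatings remain untested here, so I should not assume that a thick layer would fail if it were smooth.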